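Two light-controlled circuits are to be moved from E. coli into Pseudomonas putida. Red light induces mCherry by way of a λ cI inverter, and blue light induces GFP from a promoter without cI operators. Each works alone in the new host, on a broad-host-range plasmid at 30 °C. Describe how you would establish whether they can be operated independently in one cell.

Model answer: One circuit contains an unseen regulator whose abundance runs opposite to its output. Interference from such a component would be greatest with that output off, so looking only for losses during double induction can miss it.

Here GFP measured without red could already be depressed, and would be mistaken for the undisturbed baseline.

In E. coli, a cI inverter can lower an unconnected circuit's expression while cI is high and its own output is off, contrary to burden predictions. The mechanism is unknown, so in P. putida this is only a suspicion. I would tabulate expected cI and measure both reporters across both light intensities, including zero. At fixed blue, higher background-corrected GFP per OD with red on would suggest suppression by the inverter. I would then repeat the grid with the same sensor lacking the inverter, where that dependence should disappear.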